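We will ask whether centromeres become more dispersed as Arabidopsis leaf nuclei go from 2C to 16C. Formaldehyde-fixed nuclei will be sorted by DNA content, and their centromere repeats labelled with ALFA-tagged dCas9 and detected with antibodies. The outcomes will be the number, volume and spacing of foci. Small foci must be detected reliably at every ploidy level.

Missed faint foci would distort all three outcomes, so we will settle labelling strength before comparing ploidies.

**Construct.** Our candidate carries six tags on each terminus (6+6). Settling for three on each (3+3) in expectation of diminishing returns would forfeit about half the relative signal, because in this material it increases close to proportionally between three and twelve tags. GGGGS linkers offer no measurable benefit with six N-terminal tags, but we will retain them because linker-free 6+6 is unproven. We will exclude twelve tags per terminus, which looks fainter with more background. That judgement is unquantified, and it could reflect preparation or dose as well as impaired labelling.

**Staining.** Slides will receive 0.2% Triton X-100 in Tris-HCl (pH 9.0) for 30 minutes at 37°C, followed by ribonucleoprotein containing Atto550 tracrRNA. We will post-fix and block in 4% BSA. We include the wash and block without knowing that they are required. Detection will use anti-ALFA minibody at 1:500, then anti-rabbit Alexa 488 at 1:100, for one hour each at 37°C.

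**Validation.** Gel-checked 3+3 and 6+6 will be applied at equal molarity to nuclei from one ploidy fraction, alongside a no-guide control. Exposures will be identical. We will tabulate green signal, red signal and background as well as the green-to-red ratio, since the ratio alone could disguise reduced labelling as improvement.

**Analysis.** One construct and one segmentation rule will serve all fractions. We will summarize focus number, volume and spacing per nucleus, then compare ploidies across independent preparations.

**Decision.** A ratio that rises chiefly through loss of red will lead us to re-purify or fall back on 3+3. If green approximately doubles with stable red and background, the ploidy comparison will proceed with 6+6.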